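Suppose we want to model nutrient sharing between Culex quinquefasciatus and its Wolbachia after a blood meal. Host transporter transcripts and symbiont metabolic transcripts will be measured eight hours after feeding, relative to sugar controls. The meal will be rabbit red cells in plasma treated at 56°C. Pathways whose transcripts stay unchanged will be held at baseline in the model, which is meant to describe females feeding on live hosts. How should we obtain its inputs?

Let S, U and H be a transcript's mean log expression after sugar, an unheated meal and a heated meal. The model needs U − S, but the planned experiment gives

H − S = (U − S) + (H − U).

An apparent zero can therefore be a real response cancelled by the heating term, H − U. That happens to Wolbachia transcripts in Aedes albopictus six hours after feeding on human plasma, and hundreds of host genes also have a substantial heating term. My own suspicion is that complement loss is responsible, though the algebra holds regardless. For Culex on rabbit plasma at eight hours, the term could be large or negligible, so we must measure it.

To isolate it, everything except heating must match. Divide one plasma batch, heat half at 56°C for 30 minutes, and mix 500 μL of each portion with 500 μL of the same washed cells. Feed one cohort all three diets, taking about four pools of five abdomens each. Estimate all three differences with confidence intervals by RT-qPCR.

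We will report both meals, fit the model to U − S, and hold a pathway at baseline only when that interval excludes a meaningful change.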